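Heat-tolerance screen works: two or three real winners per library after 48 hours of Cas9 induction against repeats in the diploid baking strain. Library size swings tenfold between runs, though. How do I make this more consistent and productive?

I would try a pulse of two to four hours, then shut Cas9 off. In a diploid, days of cutting can kill nearly everything while leaving about as many alterations per survivor as a pulse, which most cells survive. Cutting probably drives loss of CAS9 itself, so survivors gain a few changes and then stop. Your library size may therefore hang on a few early escapers and their siblings. Keep clones that have lost CAS9, since they are often rearranged.

The cultures may also enter induction in different states, so start every run from one frozen batch. Transform once with Cas9 repressed, pool a few hundred colonies or more, and freeze single-use aliquots. This also removes transformation efficiency as a variable. If you induce with galactose, pregrow under selection in 2% raffinose to mid-log phase, then start at an OD600 of 0.2 in 2% galactose, keeping volume and aeration fixed. Leftover glucose delays cutting.

Maintain selection and split each run into six to eight cultures so that one jackpot cannot dominate. Clumping can also distort counts in baking strains, so check under the microscope and disperse flocs in 20 to 50 mM EDTA before plating.

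To tell these apart, plate counted cells on glucose at 0, 2, 4, 24 and 48 hours alongside a no-guide control. Differences at time zero implicate the starter or counting, variable killing implicates induction, and a fall followed by a rebound suggests escape or survivor outgrowth. Your records may already help: if large libraries gave no more winners than small ones, the extra colonies are probably siblings.

For more winners, add independent cultures rather than induction time. Your strain may respond differently, especially with several CAS9 copies, so compare the pulse with your usual 48 hours and switch if it yields at least as many distinct winners. Let cells recover in YPD for three to four hours, freeze part, and screen a fixed viable number with the parent alongside in the same incubator position.

Finally, put your best winners through a second round at a temperature 0.5 to 1 °C higher, since gains may stack. Check first that they still carry CAS9 and the guide. Cure the plasmid and check dough leavening before committing to any of them, because heat tolerance can come at the cost of gas production.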